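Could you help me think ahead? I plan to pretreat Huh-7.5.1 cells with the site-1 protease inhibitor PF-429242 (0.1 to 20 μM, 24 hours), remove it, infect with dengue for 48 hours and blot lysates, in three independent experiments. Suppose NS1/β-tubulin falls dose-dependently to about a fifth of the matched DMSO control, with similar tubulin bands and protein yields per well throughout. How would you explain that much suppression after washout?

Let's start with what the cells look like when the virus arrives. Site-1 protease activates the SREBP transcription factors, which drive cholesterol and fatty acid synthesis and lipid uptake. After 24 hours of inhibition, we expect lower levels of those transcripts, their enzymes and stored lipid. Removing the drug lets processing restart, but the cell must then rebuild each of those in turn. Dengue needs host lipids early, to remodel the ER into replication compartments, and again for assembly. An early setback can therefore compound over 48 hours of replication and spread.

Could we just be making the cells sick? For cell loss to explain an 80% fall, we would need a large drop in material, yet protein yield per well and tubulin are steady, and NS1 is already normalized to tubulin. A general translation shutdown of that size should also leave growing cells with visibly less protein over three days. Subtle stress remains possible, but general toxicity is a poor explanation for this result.

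We should also ask whether washout really removes the drug. PF-429242 is a weakly basic amine, so some could linger in acidic compartments and prolong inhibition. That could contribute, particularly at the top doses, but it would change why the effect lasts without undermining the antiviral effect itself.

So we would read this as real, host-directed suppression of dengue, most likely because pretreatment leaves the cells in a lipid-depleted state that recovers too slowly to support normal infection. A fivefold drop in NS1 is quite plausible without irreversible inhibition or any direct action on the virus. The blot does not identify the affected step or prove the lipid link. To pursue those questions, we could follow SREBP processing and lipid droplets after washout and see whether supplying fatty acid or cholesterol restores NS1.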